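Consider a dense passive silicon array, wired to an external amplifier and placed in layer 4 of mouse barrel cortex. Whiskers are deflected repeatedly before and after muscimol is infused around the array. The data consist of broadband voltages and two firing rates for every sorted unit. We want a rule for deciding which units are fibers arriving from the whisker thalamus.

Define the retained fraction as f = rate after / rate before.

A local neuron is inhibited directly through its GABA-A receptors, so effective muscimol drives f toward zero, typically to a few hundredths.

An afferent's spikes begin in the thalamus, which seems to imply f = 1. However, that inference requires both thalamic drive and the terminals to be unaffected. Lost cortical feedback or presynaptic inhibition could break those assumptions. The mechanism is unproven, but f can fall to about 0.2.

The useful contrast is therefore between a unit's f and its neighbors' f, and it exists only where those neighbors nearly stop.

An underdosed local cell could also stand out, so independent evidence is needed. A thalamic arbor activates many synapses, adding a slow, distributed signal after its spike. Average thousands of raw events on all contacts, and require a second peak outlasting 1 ms over roughly 100 µm or more.

Finally, spikes born in the thalamus must end when it is silenced. Make that confirmation yourself, since these magnitudes come from visual cortex and laboratories disagree.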